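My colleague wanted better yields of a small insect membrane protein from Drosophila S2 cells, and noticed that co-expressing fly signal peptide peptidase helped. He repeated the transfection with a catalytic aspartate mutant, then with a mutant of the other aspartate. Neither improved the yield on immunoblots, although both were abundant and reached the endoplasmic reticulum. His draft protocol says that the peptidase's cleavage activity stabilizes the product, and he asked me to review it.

The blots show that the yield depends on two aspartates, which is less than the draft claims. Besides catalyzing cleavage, these residues can help an enzyme bind a partner and keep it from being degraded. The second mutant shares the first one's ambiguity, however well both are expressed and targeted.

The decisive addition is an enzyme disabled somewhere else. He should try several changes to the conserved PAL motif and select one with normal abundance and location but no detectable activity. His panel should then contain that construct, vector, wild type, both aspartate mutants, and a still-active mutant near an aspartate to reveal effects of local disruption. Each needs testing against a known substrate.

For every mutant, he should convert normalized yields into the fraction of benefit retained, R = (mutant − vector)/(wild type − vector), and give its uncertainty across independent transfections. Merely failing to differ significantly from wild type is insufficient. He should also pull down the product and quantify the associated peptidase relative to product recovered, using a related endoplasmic reticulum protease to check specificity.

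Any inactive enzyme with R close to one would show that the benefit needs no cutting. If that enzyme is the PAL mutant, and the aspartate mutants also bind poorly, shelter at the active site is the favored explanation. His draft gains support if all inactive enzymes bind without helping. Should they all stop binding as well, the mechanism remains unresolved.

He can check occupancy by seeing whether the product inhibits substrate cleavage by this peptidase while sparing its relative. The word "stabilizes" needs mRNA measurements and preferably a chase, and any claim about normal fly biology needs endogenous proteins.

His explanation may yet be right. Protective binding has been inferred for only one pair, and aspartate mutants can still trap true substrates, so his own pull-downs must guide the reading.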